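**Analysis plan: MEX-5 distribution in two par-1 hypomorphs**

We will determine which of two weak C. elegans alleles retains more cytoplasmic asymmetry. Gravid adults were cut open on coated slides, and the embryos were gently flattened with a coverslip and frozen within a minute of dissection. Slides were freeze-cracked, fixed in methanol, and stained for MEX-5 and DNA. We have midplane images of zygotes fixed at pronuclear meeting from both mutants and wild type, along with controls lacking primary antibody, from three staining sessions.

Compare the genotypes at the same stage, using every intact zygote fixed at pronuclear meeting. A scorer blind to genotype will confirm the stage from the DNA channel, because weak gradients can fade during mitosis and mixed stages could distort the ranking.

No further exclusion for mounting is needed. Flattening is a concern when a live, weakly polarizing embryo establishes polarity under the coverslip. These embryos were frozen within a minute of dissection, and establishment begins several minutes before the pronuclei meet. Every scored zygote therefore polarized in the uterus, and the standard analysis applies.

We will average intensity across a broad band from pole to pole and express position as a fraction of embryo length. The outcome will be (A − B)/(P − B), with A and P taken from the anterior and posterior quarters and B from that session's controls lacking primary antibody.

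We will model log ratios by genotype, with staining session as a block and slide as a random effect. We will show individual embryos and report the difference between alleles with its confidence interval.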